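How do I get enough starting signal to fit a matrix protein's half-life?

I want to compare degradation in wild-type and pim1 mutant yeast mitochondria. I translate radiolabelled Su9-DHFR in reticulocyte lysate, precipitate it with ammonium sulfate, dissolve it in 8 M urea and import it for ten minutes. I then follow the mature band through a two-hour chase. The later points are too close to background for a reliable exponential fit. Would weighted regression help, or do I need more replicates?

Improve the loading first, because weighting cannot recover a band lost in background. Your precursor preparation may be costing you signal. With a strong presequence such as Su9, precipitation and urea can lower import even though they unfold DHFR. The probable cause is loss of targeting factors from the lysate, though this is less certain for Su9 than for Oxa1.

Keep the translation untreated and undiluted. Prewarm the mitochondria for ten minutes at 30°C with 2 mM ATP and 2 mM NADH, add the lysate last and mix immediately. Titrate lysate and mitochondria until the imported signal plateaus. Stop the pulse with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Remove external precursor with proteinase K, inactivate the protease and reisolate the mitochondria for the chase.

Confirm the gain by importing treated and untreated halves of one translation, with controls lacking membrane potential. Use the preparation with more absolute protected signal for both strains. Then fit the decay and calculate the half-life as ln(2)/k, where k is the decay constant.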